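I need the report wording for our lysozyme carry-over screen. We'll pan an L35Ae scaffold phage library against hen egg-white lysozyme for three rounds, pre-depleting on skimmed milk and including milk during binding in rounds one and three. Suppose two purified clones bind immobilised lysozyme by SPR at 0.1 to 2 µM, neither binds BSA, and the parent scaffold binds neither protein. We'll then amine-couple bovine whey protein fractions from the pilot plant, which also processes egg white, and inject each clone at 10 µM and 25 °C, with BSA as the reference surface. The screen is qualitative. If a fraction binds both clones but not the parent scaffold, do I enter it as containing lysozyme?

Your sensorgram will record that a clone sticks to something in a whey fraction more than it sticks to BSA. To call that lysozyme, you need nothing else in the fraction to produce the same pattern. The parent control makes binding through the scaffold framework unlikely, and BSA argues against general stickiness, but neither tests whether the selected binding surface recognises another whey protein.

There are credible candidates. Alpha-lactalbumin shares lysozyme's fold, while beta-lactoglobulin is abundant and binds a range of hydrophobic partners. Either could dominate the coupled surface, with carried-over lysozyme only a trace. Your 10 µM injection is five to a hundred times the clones' dissociation constants for lysozyme, and even a 100 µM cross-reaction would occupy about 9% of its sites. Weak binding to a major protein could easily exceed the real signal.

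The milk in your panning should help, since it contains both proteins. However, depletion and competition only bias enrichment, round two has no milk competitor, and proteins coupled to a chip can expose surfaces that are less available in milk. Agreement between two clones adds little, because they came through the same selection and may share an epitope and its cross-reactions.

Blocking with soluble lysozyme would not settle the identity either, as filling a clone's binding site would also stop it binding a whey protein there. Amine coupling could mask lysozyme, but that would cause missed positives and does not explain the pattern you describe. What is missing is identification independent of these clones.

No. Enter it as "Binds both lysozyme-selected clones; hen lysozyme unconfirmed; cross-reaction with whey proteins not excluded." Report it as containing lysozyme only after LC-MS/MS identifies peptides specific to hen lysozyme in that fraction. Cross-reaction is a substantial but unproven risk, and I am confident that this SPR pattern alone cannot establish carry-over.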